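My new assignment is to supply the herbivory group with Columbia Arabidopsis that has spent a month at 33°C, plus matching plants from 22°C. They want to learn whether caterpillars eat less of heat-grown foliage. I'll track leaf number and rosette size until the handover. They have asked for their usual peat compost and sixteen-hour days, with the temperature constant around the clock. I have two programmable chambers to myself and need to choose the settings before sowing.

They need actively growing plants, and simply dialing in 33°C may not deliver those. Beyond about 32°C, Columbia seems to need roughly 80% relative humidity or higher to keep going for weeks. The support for that is informal, and it concerns vermiculite-perlite under continuous light, so I can't assume it carries over to peat and dark nights. Still, if my plants stalled in ordinary air, I couldn't honestly say that 33°C was too hot.

Had humidity required new equipment, I'd first compare a few plants for the month under normal conditions, with sub-irrigation, and in humid air, then pay only if humid air alone kept them growing. Here it costs me one setting.

I'll give the seedlings a week at 17°C, simply as a workable start, and put loggers at rosette height. Weekly leaf counts will show whether growth continues in this compost. If it stops despite humid air and moist pots, I'll lower the temperature.

I'm setting the hot chamber to 80% and the cool one to about 62%, so that both have the same drying power.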